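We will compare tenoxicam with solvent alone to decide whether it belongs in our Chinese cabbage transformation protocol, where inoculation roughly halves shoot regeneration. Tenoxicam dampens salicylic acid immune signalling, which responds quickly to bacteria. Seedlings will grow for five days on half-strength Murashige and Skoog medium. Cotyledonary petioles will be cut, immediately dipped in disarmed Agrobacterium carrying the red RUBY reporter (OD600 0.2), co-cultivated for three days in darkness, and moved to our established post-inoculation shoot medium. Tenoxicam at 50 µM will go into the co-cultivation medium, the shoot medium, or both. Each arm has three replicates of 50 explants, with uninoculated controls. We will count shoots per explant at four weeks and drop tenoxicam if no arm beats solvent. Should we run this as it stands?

The decision rule discards tenoxicam after a negative result, so the design must give it a fair chance to work.

Solvent effects are covered by the comparator, and direct effects on regeneration by the uninoculated controls. With 150 explants per arm, recovery from half to near-normal regeneration should be detectable, although a small gain could be missed. Total shoots are not the same as transformants, but they measure the loss being targeted, and RUBY allows red shoots to be recognised on the same plates.

The remaining issue is timing. The seedlings grow without drug, and the petioles are cut and immediately dipped. In every arm, therefore, the tissue meets bacteria before it meets tenoxicam. Perception of bacteria begins within minutes and salicylic acid signalling can follow within hours, while the drug must still diffuse from the medium, enter the cells and act.

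Uptake through the cut surface might be fast enough, and three days of co-cultivation exposure could suppress a sustained response. However, nothing stated establishes either point. If the early response is what commits the cut cells to defence or death, later inhibition may not restore regeneration. The shoot-medium arm starts three days later still, and the combined arm starts no earlier than co-cultivation. All three could thus fail for the same reason, and a useful compound would be dropped.

The gap can be closed by loading the tissue beforehand. Treating intact seedlings does this while preserving the immediate dip, whereas preculturing cut explants would also alter their wound state and competence.

The experiment should therefore run with one added arm: 50 µM tenoxicam in the seedling medium, continued through co-cultivation, with matching solvent and uninoculated controls to reveal any harm from the earlier exposure. Tenoxicam should be dropped only if this pretreated arm also fails to beat solvent.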